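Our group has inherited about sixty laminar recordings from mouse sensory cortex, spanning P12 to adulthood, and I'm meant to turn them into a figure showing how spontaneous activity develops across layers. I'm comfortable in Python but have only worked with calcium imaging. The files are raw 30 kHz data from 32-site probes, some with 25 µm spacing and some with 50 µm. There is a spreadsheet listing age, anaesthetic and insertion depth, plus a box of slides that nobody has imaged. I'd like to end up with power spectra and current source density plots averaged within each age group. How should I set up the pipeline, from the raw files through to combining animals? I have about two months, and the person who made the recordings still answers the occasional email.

I'd use SpikeInterface, SciPy and Elephant, aligning animals by layer. First tabulate age against anaesthetic and probe type, because if they overlap poorly, you can't isolate development.

1. This week, email for channel maps, gains, hardware filters, reference position, doses and slide labels. Start imaging the slides, since insertion depth alone won't reliably give you layers.
2. Low-pass at 300 Hz and resample to 1 kHz. Extract multiunit activity separately at 500 to 5000 Hz.
3. Inspect every recording, interpolate isolated bad channels and keep five to ten stable minutes. Skip common average referencing, which removes shared slow waves.
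4. Assign layers from histology, correcting for shrinkage. If tracks are missing, use the layer 5 multiunit peak and any evoked layer 4 sink. Avoid aligning on the slow-wave polarity reversal, which can move as synaptic currents mature. It lies deeper in two-week-old rats than in adults, and mice may differ, so check it against your slides at each age.
5. Compute Welch spectra with 4 s windows and 50% overlap, keeping absolute and relative power.
6. Align the LFP to multiunit burst onsets before averaging, or spontaneous sinks and sources will cancel. Take alternate sites on the 25 µm probes, smooth equally, and compute CSD as the negative second spatial derivative.
7. Interpolate onto common layer boundaries and average with one contribution per animal. The 25 µm probes span only 775 µm if linear, so leave unsampled depths blank.

Get three recordings through by week two, batch the rest by week five, and keep the remainder for checks and figures.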